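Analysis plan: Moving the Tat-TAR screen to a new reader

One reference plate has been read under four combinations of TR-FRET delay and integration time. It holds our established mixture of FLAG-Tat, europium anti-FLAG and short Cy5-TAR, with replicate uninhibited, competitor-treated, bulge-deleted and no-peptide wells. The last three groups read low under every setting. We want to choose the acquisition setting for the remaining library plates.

The usual approach is to take the largest clean signal window, which can mislead when comparing tags or RNA lengths. Streptavidin or longer TAR can add brightness that does not depend on the binding site. Here, every reading comes from the same specific, displaceable mixture, and reader timing cannot change what binds. We will therefore optimize as usual. For each setting, we will calculate 665/615 nm ratios and select the widest separation relative to noise between uninhibited and competed wells, requiring Z′ above 0.5. The reagents will stay unchanged.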